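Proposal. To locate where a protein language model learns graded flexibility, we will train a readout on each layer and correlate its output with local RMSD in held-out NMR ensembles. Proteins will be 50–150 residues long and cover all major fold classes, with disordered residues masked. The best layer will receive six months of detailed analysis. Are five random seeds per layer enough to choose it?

Review. The selection score can be raised by learning a simpler property than the one you seek. Wherever broad types differ in the target value, encoding type is rewarded, and just as reproducibly in every replicate. Ordered loops survive your mask and usually vary more than helices or strands. You could thus devote six months to a layer that merely represents secondary structure.

Before adding seeds, require the chosen layer to outperform PSIPRED calls scored as helix 1, strand 2 and coil 3. On proteins not used for selection, compute Spearman correlations with averaged ties, average over seeds, and apply a Wilcoxon signed-rank test to the per-protein differences from that rule. Plot CABSflex alongside as an upper reference, expecting around 0.7, and commit the six months only if the rule is beaten.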